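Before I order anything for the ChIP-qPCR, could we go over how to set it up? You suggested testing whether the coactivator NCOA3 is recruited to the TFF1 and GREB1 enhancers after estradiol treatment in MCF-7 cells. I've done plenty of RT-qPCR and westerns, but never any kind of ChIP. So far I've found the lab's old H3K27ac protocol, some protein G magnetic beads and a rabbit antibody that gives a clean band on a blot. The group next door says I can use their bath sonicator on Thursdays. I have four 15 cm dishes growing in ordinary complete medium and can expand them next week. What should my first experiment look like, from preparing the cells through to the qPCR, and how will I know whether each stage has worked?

Start with a sonication pilot on one dish while expanding the rest. Fix with 2 mM DSG for 45 minutes (NCOA3 binds DNA indirectly), then 1% formaldehyde for ten, and quench with 125 mM glycine. Pellets can wait frozen until Thursday. Compare 10, 20 and 30 cycles (30 seconds on/off), seeking 200 to 500 bp after reversing crosslinks.

Next, give cells three days in phenol red-free medium with 5% charcoal-stripped serum, then 10 nM estradiol or vehicle for 45 minutes. Confirm TFF1 mRNA induction in parallel wells at three hours.

Order ChIP-validated NCOA3 and ERα antibodies, since blots don't predict ChIP performance. Use five million cells and 2 to 5 µg antibody overnight, including IgG and saving 2% input. Follow your H3K27ac protocol for beads, washes and cleanup.

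Measure percent input at both enhancers and a gene desert, using primers with 90 to 110% efficiency. Expect severalfold ERα induction at the enhancers only. If ERα works but NCOA3 doesn't, try another antibody. Once both work, run three biological replicates.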